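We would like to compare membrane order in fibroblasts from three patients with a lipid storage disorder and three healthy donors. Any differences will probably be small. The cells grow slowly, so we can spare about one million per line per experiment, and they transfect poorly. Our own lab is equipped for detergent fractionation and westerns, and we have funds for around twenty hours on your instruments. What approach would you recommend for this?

I would use Laurdan imaging of live cells. It reports lipid packing directly, needs no transfection and uses few cells. Detergent fractionation is too variable and indirect for small differences.

Seed about 30,000 cells per well in glass-bottomed eight-well chambers, matching passage, confluence and serum batch. Stain with 5 µM Laurdan for 30 minutes in serum-free medium, then image at 37°C without phenol red. Excite at 405 nm (or about 780 nm two-photon), collect 420 to 460 and 470 to 510 nm simultaneously, and calculate generalised polarisation, keeping settings fixed.

Analyse the plasma membrane and interior separately, since stored lipid could dominate whole-cell averages. Include unstained cells from every line, because storage material can autofluoresce, and a positive control treated with 5 mM methyl-beta-cyclodextrin for 30 minutes.

Spend four hours on a pilot, then run four sessions of four hours, each covering all six lines, blinded, at about 30 cells per line. Your sample size remains three donors per group, so plot donor means and treat subtle differences as preliminary.

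If autofluorescence interferes, try di-4-ANEPPDHQ, excited at 488 nm. If internal staining obscures the surface, use Pro12A, which stays largely in the plasma membrane. Laurdan in a plate reader is cheaper if a whole-cell average is enough.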